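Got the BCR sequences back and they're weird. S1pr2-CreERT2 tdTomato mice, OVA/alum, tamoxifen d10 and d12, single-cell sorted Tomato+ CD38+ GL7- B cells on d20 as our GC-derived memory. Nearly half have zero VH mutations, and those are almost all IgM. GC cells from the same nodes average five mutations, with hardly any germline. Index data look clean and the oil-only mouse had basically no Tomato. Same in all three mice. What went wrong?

Probably nothing went wrong. Your controls and mutated GC sequences suggest these cells are real, but Tomato reports S1pr2 expression, which doesn't prove GC residence. There are two main explanations, and both may contribute.

- My best bet is that you labeled activated B cells that expressed S1pr2 but became memory without entering a GC. These are typically IgM and near germline, and can arise throughout the response, so later tamoxifen is unlikely to remove them. Their share is uncertain and may vary by system, so check yours.
- Others may have left the GC early, before mutating, while the residents kept accumulating mutations until d20.

Start with the sequences you have. Check light chains for mutations, if available, and look for clones shared with GC cells. Mutated light chains support GC passage, whereas sharing only establishes a common ancestor.

Next time, harvest a few mice 36 to 48 hours after the d10 dose. A sizable Tomato+ CD38+ population already present, especially outside GCs on sections, favors labeling before GC entry. Include OVA probes in two colors, but don't sort on them, since that misses weak binders and can enrich GC-independent cells.

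Separating the populations takes a division reporter such as Vav-tTA with tetO-H2B-mCherry, and ZsGreen replacing Tomato to avoid spectral overlap. Start doxycycline three days before tamoxifen. GC-derived cells dilute mCherry, while GC-independent cells mostly stay bright.

For now, call the population S1pr2 fate-mapped memory, analyze the germline IgM cells separately, and base GC-specific conclusions on the clearly mutated cells. Sorting IgM- IgD- cells improves purity but loses genuine GC-derived IgM memory.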